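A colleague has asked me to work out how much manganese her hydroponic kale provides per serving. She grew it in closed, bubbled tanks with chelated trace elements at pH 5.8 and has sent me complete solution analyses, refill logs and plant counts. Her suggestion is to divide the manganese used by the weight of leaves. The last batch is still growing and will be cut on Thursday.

I need samples on Thursday, because manganese that has left a tank has not necessarily entered the kale. The unrecovered part could be negligible or more than half. Her chelate and pH do not rule out a big gap, and neither would tidy balances for other minerals. Calling the difference root storage would be a guess too.

I will take whole plants, record fresh weights, and separate young leaves, mature leaves, stems and roots. After drying, weighing and analysis, dry kilograms times mg/kg gives the Mn in each part. All parts together give uptake. The Mn in the edible parts, divided by their fresh weight and multiplied by serving weight, answers her question. Both leaf ages must be represented, since older leaves can be several times richer.

I don't know how well her system recovers Mn, so I will also divide plant Mn plus leftover dissolved Mn by total input and compare that with other elements.

For earlier batches with no saved tissue, depletion gives only the maximum possible uptake, and I will not subtract a standard percentage.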